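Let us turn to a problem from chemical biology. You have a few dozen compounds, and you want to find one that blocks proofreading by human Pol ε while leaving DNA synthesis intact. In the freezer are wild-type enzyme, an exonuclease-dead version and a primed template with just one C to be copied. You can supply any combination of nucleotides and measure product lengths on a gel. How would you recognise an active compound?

Most people would leave out dGTP and look for compounds that increase full-length product. But ask what a perfect inhibitor would do. It would make wild type behave like the dead enzyme, and at template C, with the other nucleotides at 200 µM, wild type already does. It reads through readily, largely by inserting A. That error may escape proofreading, although the mechanism is unproven. You could discard your best compound.

So order a template with a solitary A, G or T, and withhold the nucleotide that pairs with it. Keep the other three at 200 µM, because physiological levels can conceal the difference. Match your enzymes for synthesis with all four dNTPs, and add several hundred DNA molecules per enzyme to limit rebinding. Take four samples a minute apart at 37 °C, and express full-length product as a percentage of full-length plus stalled product. A candidate inhibitor pushes that figure toward the dead enzyme's.

Laboratories have had differing outcomes here, so demonstrate a gap between your two untreated enzymes before you screen anything.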